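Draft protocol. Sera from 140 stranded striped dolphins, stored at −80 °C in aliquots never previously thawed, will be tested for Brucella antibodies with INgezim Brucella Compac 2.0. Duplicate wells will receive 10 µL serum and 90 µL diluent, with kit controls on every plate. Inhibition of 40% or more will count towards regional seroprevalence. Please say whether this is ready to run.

Comments. Repeated freezing and thawing is no concern with untouched aliquots. The well volumes matter more, because they carry a livestock setting into another species, in an assay that infers its target from suppressed binding. Whatever else suppresses binding is added to the result, and the more sample there is, the more it can add. Kit controls cannot reveal this, as they contain none of the new material.

Your volumes give 1:10, at which dolphin serum probably causes some blocking unrelated to Brucella exposure. Expect around 7% of unexposed animals to score positive, inflating the regional figure. At 1:5 it would be nearer a quarter. Limited evidence favours 1:20, which sheds the false positives while retaining culture-positive animals. Please revise as follows.

1. Load 5 µL serum and 95 µL diluent, leaving the cut-off at 40%. Do not go to 1:40, where infected animals start to be missed.
2. To verify the setting, run culture-confirmed sera and dozens of known negatives in duplicate at 1:5, 1:10, 1:20 and 1:40. Strandings of unknown status cannot serve as negatives.
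3. Report prevalence with confidence intervals, and describe 1:20 as provisional.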